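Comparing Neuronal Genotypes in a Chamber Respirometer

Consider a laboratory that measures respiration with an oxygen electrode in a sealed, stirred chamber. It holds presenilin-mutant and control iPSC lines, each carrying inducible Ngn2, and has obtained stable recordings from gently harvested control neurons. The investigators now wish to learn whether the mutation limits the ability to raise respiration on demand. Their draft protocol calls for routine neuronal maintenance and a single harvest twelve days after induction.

The outcome depends heavily on two choices made before harvest. The first is the supplement. Antioxidants in ordinary B-27 can conceal a loss of spare capacity, whatever instrument records it, so the main comparison should use B-27 minus antioxidants from day 5. The second is age. Even in that medium, neurons induced with Ngn2 alone may appear normal until day 20, whereas adding miR-9/9* and miR-124 can bring the deficit forward to day 12.

1. Induce with doxycycline for five days, using a construct free of Bcl-xL, which could also obscure stress.

2. Remove doxycycline and transfer both genotypes to Neurobasal Plus containing B-27 minus antioxidants (2%), CultureOne (1%), GlutaMAX (1%), BDNF and GDNF (20 ng/mL each), ascorbic acid (200 µM), dibutyryl-cAMP (300 µM) and laminin-511 E8 (0.5 µg/mL).

3. Renew the medium at three-day intervals. Maintain matched dishes with complete B-27. Should controls decline, reduce the withdrawal period uniformly.

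4. Harvest on days 12 and 20 into medium containing glucose (10 mM), pyruvate (1 mM) and glutamine (2 mM).

5. Record a baseline, then add oligomycin (1 µM), FCCP (titrated around 0.5 µM), and finally rotenone and antimycin A (0.5 µM). Confirm that these doses suit the chamber.

6. Calculate spare capacity as (FCCP rate − final rate) / (last baseline rate − final rate).

7. In companion cultures, check nuclear counts and maturation markers to exclude selective death or delayed differentiation. Score the proportion of CellROX-positive neurons as corroboration.

Any deficit should be described as vulnerability under reduced antioxidant support, since ascorbate remains present. Antioxidant buffering is a likely but unproven explanation, and findings vary between laboratories. Readers should therefore compare the two supplements in a pilot before committing to a full series.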